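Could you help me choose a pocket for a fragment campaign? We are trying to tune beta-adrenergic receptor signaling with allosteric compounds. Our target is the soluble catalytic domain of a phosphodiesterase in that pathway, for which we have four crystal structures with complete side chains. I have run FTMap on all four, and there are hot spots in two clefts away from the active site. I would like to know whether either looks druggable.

Use the standard criterion of at least 16 probe clusters. It becomes misleading when the mapped protein is a GPCR's seven-helix domain, where real allosteric pockets often score lower and are better shortlisted by rank. You mapped a soluble enzyme, the kind of protein for which the criterion was established.

Read off the strongest hot spot in each cleft across your four structures. Treat a cleft that reaches 16 as potentially druggable, check for neighboring hot spots into which fragments could grow, and take the better cleft into your screen.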